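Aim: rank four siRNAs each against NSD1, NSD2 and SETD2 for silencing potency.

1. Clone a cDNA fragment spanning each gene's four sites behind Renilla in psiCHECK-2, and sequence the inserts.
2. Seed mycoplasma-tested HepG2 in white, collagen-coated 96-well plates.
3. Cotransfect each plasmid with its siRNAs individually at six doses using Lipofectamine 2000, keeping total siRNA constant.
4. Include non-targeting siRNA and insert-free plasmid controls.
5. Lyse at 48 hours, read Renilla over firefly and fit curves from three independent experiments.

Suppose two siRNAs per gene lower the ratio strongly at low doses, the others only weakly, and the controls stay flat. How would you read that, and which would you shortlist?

A falling ratio could reflect something other than cleavage of the insert, so I would first consider the normaliser. Both luciferases are on the same plasmid, which largely corrects for delivery and cell number. They use different promoters, however, and silencing endogenous NSD1, NSD2 or SETD2 could conceivably affect those unequally through chromatin changes. An siRNA could also hit a luciferase transcript directly. Either effect should appear when the same siRNA is paired with the insert-free plasmid, as I take that control to be run, and it stays flat.

Next I would ask whether the siRNAs compete on equal terms. Total siRNA is constant, so the dose series should not be confounded by lipid loading. Within each gene, all four act on the same sequenced reporter and face the same endogenous transcript pool. Comparisons between genes are less secure because the inserts differ, but shortlisting within each gene does not require them. Strong effects at low doses also argue against general toxicity, and the two effective siRNAs show that each reporter can be silenced.

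The remaining difference is that a cDNA fragment in a 3′ UTR may fold and bind proteins differently from the native message. That could shift individual potencies, so a weak performer here is not necessarily inactive against the endogenous gene. Still, the sites retain their local sequence context, and this limitation gives me no specific reason to reverse a clear separation in a reporter screen.

I would read the result as sequence-specific silencing and shortlist the two strong siRNAs for each gene, ordered by fitted potency with maximal suppression taken into account. I am fairly confident in that ranking for the reporter, and the risk of an artefact looks low, although the depth of endogenous knockdown remains unmeasured. I would go ahead as planned.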